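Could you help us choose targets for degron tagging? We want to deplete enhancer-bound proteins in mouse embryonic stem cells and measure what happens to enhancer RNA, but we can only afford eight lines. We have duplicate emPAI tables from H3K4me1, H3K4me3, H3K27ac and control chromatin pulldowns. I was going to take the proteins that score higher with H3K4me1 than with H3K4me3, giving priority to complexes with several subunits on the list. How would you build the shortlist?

First set aside every PRC1 and PRC2 subunit, or you could spend several lines on promoter repressors. Your pulldowns register marks over a protein's entire territory. For Polycomb, that includes wide regions around repressed promoters with comparably little H3K4me3 and H3K4me1. The scores should be close, and PRC2 tends to slip onto the enhancer side. Favoring whole complexes would compound the mistake, since Ezh2, Suz12 and their partners share the same chromatin and the same error.

For the remaining proteins, average the duplicates, require at least fivefold enrichment over control, and calculate H3K4me3/H3K4me1. Shortlist those clearly below 1, and hold back near ties as ambiguous.

Where emPAI is about 0.1 or more, divide the H3K27ac score by the larger methylation score. Higher values roughly indicate more active regions, which suits your RNA readout.

Before ordering constructs, compare the calls with available ChIP-seq, examining whole bound regions plus several kilobases of flank. The evidence for this bias is narrow and supplies no standard cutoff, so let the margins of your wrong calls define a near tie.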